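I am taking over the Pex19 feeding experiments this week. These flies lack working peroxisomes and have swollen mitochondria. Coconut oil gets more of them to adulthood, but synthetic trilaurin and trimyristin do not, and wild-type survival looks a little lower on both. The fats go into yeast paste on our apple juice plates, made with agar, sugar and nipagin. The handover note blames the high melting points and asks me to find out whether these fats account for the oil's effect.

The nipagin under the paste catches my eye. It can harm mitochondria, and these larvae already have damaged ones. The wild-type dip hints that the synthetic fats carry a cost of their own, so the two burdens together might wipe out a real rescue. Coconut oil working on those plates doesn't rule that out, and melting points alone don't prove poor delivery.

I'll leave the doses and paste alone and pour fresh agar with and without nipagin, checking that the paste has none. Each agar gets plain paste, trilaurin, trimyristin or coconut oil, for both genotypes. That makes sixteen conditions, each starting with five plates of 25 first-instar larvae. I especially need plain paste without nipagin, or I could mistake relief from the preservative for rescue.

For each fat, I'll take its survival gain over plain paste without nipagin and subtract its gain with nipagin, using plate variation for the interval. The combined stress explanation is untested, and microbes could contribute, so I'll record their growth.

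If a fat rescues without nipagin, I'll call it sufficient there and see how closely it matches the oil. Otherwise I'll turn to purity, dose, uptake and combinations.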